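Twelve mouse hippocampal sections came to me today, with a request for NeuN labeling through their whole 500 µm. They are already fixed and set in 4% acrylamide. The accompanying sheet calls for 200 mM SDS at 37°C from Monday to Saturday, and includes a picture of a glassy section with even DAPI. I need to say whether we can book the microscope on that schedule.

Monday to Saturday means five days in SDS. Labeling in such sections usually peaks after one or two and loses depth by three, probably from epitope damage that neither glassiness nor DAPI reveals. Not every lab finds this, so I'll try one, two and three days on spares, followed by a 24-hour NeuN stain and identical imaging. For each plane, I'll take mean intensity inside segmented nuclei minus the mean outside. I'll book around whichever time keeps that signal above half its maximum deepest into the tissue while staying bright.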